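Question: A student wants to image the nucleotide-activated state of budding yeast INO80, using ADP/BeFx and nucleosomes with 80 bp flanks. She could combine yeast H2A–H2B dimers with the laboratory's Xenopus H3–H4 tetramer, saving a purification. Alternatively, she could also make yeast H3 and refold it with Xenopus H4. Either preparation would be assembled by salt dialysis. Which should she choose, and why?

Model answer: Both options leave foreign components in an assembly that the enzyme must recognise. When a protein engages several subunits of its partner, differences in each can impose separate penalties. Restoring one native subunit may then give an encouraging improvement while leaving much of the deficit. Which subunits matter has to be measured.

For INO80, the H2A–H2B pair and H3 each account for about sevenfold in sliding rate. These effects multiply, roughly explaining the 45-fold advantage of yeast over Xenopus nucleosomes at 10°C. The first option would therefore remain about sevenfold slow. Mismatched histones probably favor a ground state, and all-Xenopus nucleosomes conceal the structural response to ADP/BeFx. A partial replacement risks understating the very change she wants to see.

She should choose the second option, treating histone species as part of the experimental design. Yeast H2A, H2B and H3 are all needed. Xenopus H4 is a validated exception, changing rates by twofold or less, which is convenient because yeast H4 is hard to make in quantity. She should confirm rapid sliding at 10°C with 40 nM enzyme and 10 nM nucleosomes, then image that substrate with and without analog, comparing lobe closure and DNA unwrapping.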